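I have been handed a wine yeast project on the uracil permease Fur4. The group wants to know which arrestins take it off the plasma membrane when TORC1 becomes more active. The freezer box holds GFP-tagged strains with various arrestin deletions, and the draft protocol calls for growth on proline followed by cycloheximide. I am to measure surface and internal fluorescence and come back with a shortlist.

These measurements arise from any route that moves the permease inward, so a bypass could hide a real adaptor. Limited evidence suggests that happens to Can1 in Σ1278b: on proline, cycloheximide needs neither Art1 nor Bul1/2, whereas on substrate-free ammonium it needs Bul1/2. My transporter and strain differ, so I will pilot the deletions on both nitrogen sources without uracil, first checking that Fur4 stays at the surface on ammonium. I will report each medium separately. If proline proves necessary, I will try ammonium as the stimulus, with YPT6 deleted to block recycling.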